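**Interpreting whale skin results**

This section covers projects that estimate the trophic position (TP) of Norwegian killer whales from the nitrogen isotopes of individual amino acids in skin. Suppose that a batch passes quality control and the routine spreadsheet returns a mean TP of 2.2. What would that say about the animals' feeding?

The routine calculation, TP = 1 + (Glu − Phe − 3.4)/7.6, reads about two levels too low in this material. A value of 2.2 would therefore be no evidence of low-level feeding.

1. Recalculate with proline as TP = 1 + (Pro − Phe − 3.1)/4.5. Keep these constants initially, because it is the whole equation that gives plausible values.
2. Test both equations on two contrasting known-diet groups, expecting one plus diet-weighted prey TP. Outcomes differ among laboratories, and the proline equation can misrank species and, in killer whale teeth, diet groups.
3. Propagate 3.1 ± 1.7‰ and 4.5 ± 2.2‰, because they contribute a standard deviation of about 1.5 levels near TP 4.
4. Compare only within one population and tissue, since your check reaches no further.
5. To look for occasional mammal-eating, first try clustering multi-amino-acid profiles, verified against known diets. TP misses it, and threonine does not track diet here.
6. Let the test decide. Discard the proline values if the groups are misranked, use them as a relative index if only order matches, and report them as TP if level matches too.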